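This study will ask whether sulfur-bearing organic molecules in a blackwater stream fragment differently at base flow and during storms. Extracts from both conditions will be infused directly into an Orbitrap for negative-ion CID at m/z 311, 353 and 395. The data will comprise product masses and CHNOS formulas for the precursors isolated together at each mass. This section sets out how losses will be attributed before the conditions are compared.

Formulas will be tested before they are used to screen losses. Some precursors in terrestrial dissolved organic matter, notably CHOS assignments, match P-, Cl- or F-containing losses, and screening first would delete those matches unseen. Support for this is still slight, and it is unknown whether merged peaks, assignment errors or chance are responsible.

Spectra will be recalibrated on CO₂ and H₂O losses, with formula-free peaks preserved. All precursor-minus-product differences within a window will be searched, at ±0.0002 Da, against thousands of same-polarity reference losses that include the three additional elements. We will compare hits with formulas, working from the strongest, best-fragmented ions, and check that ions which barely dissociate return almost nothing.

Agreement will let a formula stand, although it does not establish purity. A scarcity of hits will leave the test undecided. Recurrent disagreement will prompt an attempt at broader reassignment and higher-resolution measurement. Such formulas will be carried into the storm comparison as uncertain, and no phosphorus or halogen will be reported unless confirmed independently.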